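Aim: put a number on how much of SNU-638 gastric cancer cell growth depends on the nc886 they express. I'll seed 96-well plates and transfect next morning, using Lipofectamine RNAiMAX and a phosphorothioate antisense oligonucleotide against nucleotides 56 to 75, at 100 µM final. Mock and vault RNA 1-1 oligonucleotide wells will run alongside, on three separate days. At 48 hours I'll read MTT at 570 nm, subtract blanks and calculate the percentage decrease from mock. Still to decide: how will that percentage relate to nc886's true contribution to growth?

The comparison with mock only measures nc886 dependence if the oligonucleotide does little besides removing nc886, so the dose matters. Lipid transfection normally uses roughly 10 to 100 nM, and 100 µM is a thousand times the top of that range. Phosphorothioate backbones bind growth factors and many cellular proteins, and can impair adhesion and proliferation at micromolar concentrations. At your dose, that effect could easily rival or exceed the one you want, and mock wells experience none of it. So much oligonucleotide would also overwhelm the cationic lipid, making delivery unreliable.

The vault RNA 1-1 wells should expose the problem if their dose and chemistry match, because I would expect their MTT signal to fall too. However, they don't enter your calculation, and toxicity varies enough with sequence that subtracting them wouldn't reliably rescue it.

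Your percentage will most likely overstate nc886's contribution, and could be large even if the cells don't need nc886. Check whether 100 µM is really the stock concentration or a slip for 100 nM. Titrate from about 10 to 100 nM, confirm knockdown by northern blot, and compare against a chemistry-matched control at a dose where that control stays close to mock.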